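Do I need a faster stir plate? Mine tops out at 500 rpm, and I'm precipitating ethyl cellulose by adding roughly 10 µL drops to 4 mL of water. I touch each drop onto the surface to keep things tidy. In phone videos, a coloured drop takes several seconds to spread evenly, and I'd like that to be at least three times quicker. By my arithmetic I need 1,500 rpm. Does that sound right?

Try raising the tip first. In a few stirred millilitres, dropping the feed about 3.5 cm can mix it five to eight times sooner. That matches or beats doubling the rpm, which gives roughly three to five times. With sluggish stirring you may gain nothing, so test both together.

Clamp the tip 0, 2 and 3.5 cm above the water, each at 200, 350 and 500 rpm, and film four additions per pairing. Your vessel may behave differently, so trust only gains beyond the repeat scatter, then check particle size and yield.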